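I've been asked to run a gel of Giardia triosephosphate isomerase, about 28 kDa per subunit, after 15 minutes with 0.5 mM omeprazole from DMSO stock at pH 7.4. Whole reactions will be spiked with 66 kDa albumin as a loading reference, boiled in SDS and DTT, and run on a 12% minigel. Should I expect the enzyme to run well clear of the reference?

The drug won't get its normal activation, and that can mean a different linkage which survives the usual cleavage step. Without acid, omeprazole leaves adducts on this enzyme, probably thioethers, and DTT stops the reaction without restoring thiols or activity. My sample buffer may well leave drug attached.

To mislead me, though, the retained material would have to change what I'm reading. Each adduct weighs a few hundred daltons at most, so even several would add only a kilodalton or two. My bands are about 38 kDa apart.

I expect the enzyme near its usual position, far below albumin, whether the adducts come off or not. I'll use ordinary reducing sample buffer and run the gel as planned.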